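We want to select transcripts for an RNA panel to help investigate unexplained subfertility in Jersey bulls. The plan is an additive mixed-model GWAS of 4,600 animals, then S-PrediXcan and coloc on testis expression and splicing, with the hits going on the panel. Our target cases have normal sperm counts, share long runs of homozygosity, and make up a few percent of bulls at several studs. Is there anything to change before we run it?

Best answer: Compare how your cases are distinguished with what your test measures. The cases occupy an extreme category, but the test seeks a steady gradient across all categories. If the much larger intermediate category is normal, that gradient is shallow even when the extreme one is badly affected.

Shared homozygous stretches suggest that your bulls need two copies of a haplotype to become subfertile. Suppose that 4% are homozygous at one such locus. About 32% will be carriers, and additive coding will sacrifice around two thirds of the chi-square. Your panel could then omit the very splice junctions that are abnormal in the animals it is meant for.

I would change the GWAS input to both tools. Fit 1/0/0 and 0/0/1 codings as well, wherever the minor allele and tested homozygote frequencies exceed about 0.5%. Select the smaller recessive P value variant by variant, and multiply 1/0/0 effects by −1. Use these statistics, without thresholding, at loci where they give the stronger peak, and additive ones elsewhere.

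Don't rule this out because the prediction models use dosage. Splicing can shift with every copy while fertility fails only with two, so both signals can mark the same haplotype. It is an approximation whose false-positive rate hasn't been established, so examine inflation away from the peaks. Admit a transcript to the panel only if it passes Bonferroni correction and colocalizes, with PP.H4 above 0.8, using those same statistics.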